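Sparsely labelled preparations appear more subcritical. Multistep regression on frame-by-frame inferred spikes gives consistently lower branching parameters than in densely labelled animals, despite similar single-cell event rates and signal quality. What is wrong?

My best bet is the cell count. Multistep regression tolerates randomly missed spikes, but imaging sums a fixed subset of cells into slow frames. That combination can bias m downward, sometimes severely below roughly 100 cells.

The threshold varies, so find yours by refitting random subsets of several sizes and plotting m against count for each animal. If dense recordings fall to the sparse values at the same count, sampling explains the gap.

Then, blind to group, choose one count where the curves level off, and average repeated draws per animal. Report exclusions by group and check other counts. If most sparse preparations fall short, record more cells, since thinning everyone to a tiny count can distort real differences.

Also check these, especially the last two if thinning changes little.

1. The fit may be mishandling amplitude or short lags. Fit b times m to the power k, with b free. Exclude lag zero and try dropping the first few lags, where single-cell bursts and deconvolution errors weigh more heavily with few cells.
2. There may be too little data to resolve the weaker slow component. Record for longer, or combine curves across comparable sessions within each animal.
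3. Dense labelling may inflate m through neuropil contamination, which adds a slow shared signal. Vary the subtraction coefficient from about 0.5 to 0.9 and see whether the gap closes.
4. The preparations may really differ, for instance if sparse labelling selects particular cell types. Compare promoter, layer, expression time and behavioural state.

If the gap remains unresolved, fit the average lagged cross-covariance between distinct cells, which removes each cell's own autocorrelation, or compare only preparations with matched labelling and cell counts. I wouldn't interpret it as greater subcriticality yet.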